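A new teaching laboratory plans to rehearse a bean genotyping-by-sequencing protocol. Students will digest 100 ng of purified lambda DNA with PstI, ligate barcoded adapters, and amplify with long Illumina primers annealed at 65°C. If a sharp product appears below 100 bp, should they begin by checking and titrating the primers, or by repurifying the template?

Calling this product primer dimer means inferring origin from length, which misleads when another source yields something equally short. In PstI libraries from total common bean DNA, a dominant 90 bp product is probably primed from partial matches in mitochondrial DNA. It is suppressed by removing organelle DNA with Triton X-100 and annealing at 72°C in two-step PCR.

That explanation requires mitochondrial template, however, and purified lambda DNA has none. Lambda does not yield the bean product, and a short artifact in a lambda reaction points to reagents. The students should therefore begin with the primers. They should make fresh dilutions, try lower concentrations, and keep the lowest that gives adequate library.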